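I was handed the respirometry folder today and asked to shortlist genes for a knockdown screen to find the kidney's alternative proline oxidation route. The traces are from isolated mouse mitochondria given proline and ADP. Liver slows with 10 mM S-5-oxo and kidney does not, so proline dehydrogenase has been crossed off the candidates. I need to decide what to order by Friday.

I can't cross it off yet. These traces are what I'd expect even if proline dehydrogenase does the work in both organs, because S-5-oxo at this dose misses kidney respiration. The liver response only tells me the stock is active. I need tetrahydro-2-furoic acid (THFA), which is effective in either tissue. I'll ask for kidney runs at 2, 5 and 10 mM THFA, all on 5 mM proline and 2 mM ADP. If the rate drops progressively, our reason for the screen disappears. The order can wait until then.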